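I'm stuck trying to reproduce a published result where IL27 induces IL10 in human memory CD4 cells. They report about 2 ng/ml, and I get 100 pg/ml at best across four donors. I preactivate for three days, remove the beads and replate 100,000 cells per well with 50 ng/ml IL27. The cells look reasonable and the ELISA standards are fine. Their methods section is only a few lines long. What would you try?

I'd first restore TCR stimulation when you add IL27. It generally promotes IL10 alongside a TCR signal, so removing the beads may leave the cells with little reason to secrete anything.

1. Replate on anti-CD3 coated at 1 to 5 µg/ml with 1 µg/ml soluble anti-CD28, or add fresh beads.
2. Add IL27 from day 0, since it may work best during initial activation. Leave the beads in and collect on days 3 and 5.
3. Try 200,000 cells in 200 µl in round-bottom wells, with and without 20 U/ml IL2. Density and survival can change the concentration severalfold.
4. Check the IL27 by measuring pSTAT1 and pSTAT3 after 15 minutes. If neither rises, replace it and store single-use aliquots with carrier protein.

You can compare the first three with your current protocol on one plate using two donors. Give every condition a partner without IL27, because activation alone induces IL10 and the fold increase matters more than matching 2 ng/ml. Measure IFN gamma too: if both cytokines are low, stimulation is probably inadequate.

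If IL10 stays low despite active IL27 and good stimulation, ask the authors about their memory cell isolation, serum, stimulation and harvest time. Intracellular staining will meanwhile show whether a small subset is responding.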